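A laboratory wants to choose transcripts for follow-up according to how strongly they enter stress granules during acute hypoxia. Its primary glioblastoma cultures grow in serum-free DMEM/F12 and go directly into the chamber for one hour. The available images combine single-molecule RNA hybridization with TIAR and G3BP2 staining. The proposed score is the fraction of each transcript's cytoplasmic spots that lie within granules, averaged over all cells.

Let p be the fraction of cells forming granules, and r the mean fraction of a transcript inside granules in those cells. Other cells contribute zero, so the score is S = p × r.

Recruitment is therefore r = S/p, which cannot be estimated reliably when almost no cells respond. DMEM/F12 contains about 0.5 mM sodium pyruvate, which can push p toward zero during acute hypoxia. Every transcript would then seem excluded, and neither rescaling nor deoxygenating the medium would remove the cause.

It follows that p must be raised at the bench. Rinse fresh cultures into serum-free, pyruvate-free, high-glucose DMEM with glutamine an hour before exposure, treating normoxic controls alike. Halve the volume, flush for ten minutes to below 1% oxygen, and fix immediately at one hour. A majority of cells may then respond. Measure p from double-positive foci in at least 100 cells per condition, in triplicate, and rank transcripts by r.

Because few lines have been examined, verify the premise by comparing growth medium, pyruvate-free medium and a 1 mM add-back, each with and without hypoxia.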